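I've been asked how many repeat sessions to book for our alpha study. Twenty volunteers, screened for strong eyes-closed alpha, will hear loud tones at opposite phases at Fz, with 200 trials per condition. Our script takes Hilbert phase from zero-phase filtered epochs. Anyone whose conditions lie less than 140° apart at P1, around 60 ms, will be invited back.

Weak alpha would normally drive my estimate, but screening covers that.

What bothers me is a pass mark read just before a big deflection, through a filter that looks ahead. Whatever comes next gets blended in, and if it is common to both conditions, their difference shrinks.

Our tones evoke such a deflection well inside the filter's 200 ms reach. I could end up recalling well-targeted volunteers, only to fail them again.

In this kind of recording, conditions correctly opposed at onset can look about 40° apart at P1, against roughly 170° when estimated causally, probably because the later response spreads backward. That collapse doesn't show a targeting failure, so I need to change the rule before booking anything. I'll use the endpoint-corrected Hilbert transform on raw windows ending at onset and at P1, with a band of 0.75 to 1.25 times individual alpha frequency. I'll report those P1 phases, and base repeats on onset errors, aiming for about 10° of bias and a mean vector length near 0.9.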